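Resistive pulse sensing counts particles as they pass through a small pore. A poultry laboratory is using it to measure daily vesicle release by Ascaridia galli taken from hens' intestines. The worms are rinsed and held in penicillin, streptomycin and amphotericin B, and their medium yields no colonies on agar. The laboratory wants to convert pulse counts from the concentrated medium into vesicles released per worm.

Any suitably sized object produces a pulse, so pulses = vesicles + debris + microbes. Gut worms can contribute mycoplasma to the last term, since it can outlast rinsing and these drugs while evading agar and endotoxin checks. Its size overlaps that of vesicles, so it cannot be reliably gated out.

That term must therefore be suppressed beforehand. Include ciprofloxacin in washes (10 µg/mL) and throughout culture (5 µg/mL), and accept each daily sample only after negative mycoplasma PCR and plating. These doses are unproven in Ascaridia, so first compare contamination, motility and vesicle activity with and without the drug.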